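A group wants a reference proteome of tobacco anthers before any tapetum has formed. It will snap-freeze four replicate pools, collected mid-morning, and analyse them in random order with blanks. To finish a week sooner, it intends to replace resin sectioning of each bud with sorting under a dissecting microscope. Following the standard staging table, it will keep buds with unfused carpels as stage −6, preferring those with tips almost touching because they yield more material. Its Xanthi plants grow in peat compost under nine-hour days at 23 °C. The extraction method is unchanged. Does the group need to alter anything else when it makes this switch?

Four closely agreeing proteomes would look like a sound early reference, but four pools with the same admixture of older anthers would agree just as well. Random order and blanks deal with drift and carryover, and a fixed collection time limits daily variation. None of these establishes that the tapetum is absent. Sectioning supplied that evidence, and the switch replaces it with an inference from a different floral organ.

That inference depends on carpels and anthers keeping the same relative pace as in the plants behind the staging table. This cannot be assumed for Xanthi under nine-hour days, since cultivar and growing conditions may shift the alignment. There is little margin, because the wall layers, including the tapetum, begin forming around the next stage. Preferring carpels that almost touch selects the oldest eligible buds, and their larger anthers contribute disproportionately to the protein. Even a small offset could therefore put early tapetum into every pool.

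The protein list would not settle the matter afterwards. Finding no tapetal markers could simply mean that a newly formed layer had not yet made detectable amounts, while finding some could reflect expression in precursor cells. The unchanged extraction introduces no new concern, but it destroys the anatomy needed to tell these readings apart. Mis-staging is only a risk, yet it bears on the defining claim of the reference.

Before collecting the pools, the group should resin-section one batch of perhaps a dozen buds from its own plants, spanning widely open to almost touching carpels and including several of the latter. If even the most advanced lack a tapetum, it can sort as intended. If any show one, it should set the cutoff at a carpel gap safely earlier than the first affected buds and collect more of the smaller ones, even at the cost of the week saved.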